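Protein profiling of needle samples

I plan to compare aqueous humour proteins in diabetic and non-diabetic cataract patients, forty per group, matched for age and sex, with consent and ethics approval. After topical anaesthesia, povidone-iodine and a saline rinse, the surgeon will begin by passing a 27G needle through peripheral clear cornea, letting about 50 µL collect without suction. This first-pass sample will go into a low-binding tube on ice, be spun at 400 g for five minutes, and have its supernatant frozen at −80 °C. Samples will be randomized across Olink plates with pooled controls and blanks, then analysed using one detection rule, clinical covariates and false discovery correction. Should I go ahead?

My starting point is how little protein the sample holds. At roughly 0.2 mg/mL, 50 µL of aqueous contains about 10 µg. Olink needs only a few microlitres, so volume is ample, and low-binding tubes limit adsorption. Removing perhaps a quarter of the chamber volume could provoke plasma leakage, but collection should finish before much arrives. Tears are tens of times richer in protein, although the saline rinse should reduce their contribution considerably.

Is there any reason the first fluid would misrepresent the eye? Needle samples tend to go wrong when very little is recovered from solid tissue, or when the needle crosses vessels and blood swamps the signal. Here it passes through avascular clear cornea into a chamber of free fluid and collects 50 µL undiluted. Without suction it is unlikely to draw in the iris. It may pick up a few corneal cells, but a fine bevel mostly parts tissue, and your spin removes cells before freezing can burst them. A trace from torn cells could remain, but avoiding it would cost scarce sample and shift collection towards a decompressed eye, where plasma proteins begin to enter. The first tap, taken before any surgery, is the closest you can get to resting aqueous.

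The comparison is also well protected. Both groups are sampled alike and matched for age and sex, randomization and pooled controls handle plate effects, and a single detection rule treats scarce proteins consistently.

I would go ahead as planned and profile the whole first-pass sample.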